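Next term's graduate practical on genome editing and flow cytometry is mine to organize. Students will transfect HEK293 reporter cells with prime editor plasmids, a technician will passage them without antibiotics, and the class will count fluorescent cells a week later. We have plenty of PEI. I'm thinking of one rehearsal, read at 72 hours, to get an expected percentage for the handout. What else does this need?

My rehearsal has to last as long as the practical. In these cultures, the fluorescent share slips considerably after day three, and PEI makes the slip especially large. A handout based on the early number would leave students thinking they had done something wrong. They might also decide that correction harms growth, although sorted, recovered cells carrying it keep up with unedited ones. Probably the cells that receive the most reagent and DNA die or lag.

I'll order FuGENE 6 instead, rehearse in replicate, and read at both 72 hours and day seven. If the gap is bigger than the variation among replicates, I can use it to show the class why sampling day matters.

Is the new reagent sure to solve this? I can count on a higher edited fraction and a smaller loss than with PEI. I can't count on a plateau, because gentler reagents lose some edited share too. The handout will therefore quote my day-seven range, and every group will read its cells on day seven.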